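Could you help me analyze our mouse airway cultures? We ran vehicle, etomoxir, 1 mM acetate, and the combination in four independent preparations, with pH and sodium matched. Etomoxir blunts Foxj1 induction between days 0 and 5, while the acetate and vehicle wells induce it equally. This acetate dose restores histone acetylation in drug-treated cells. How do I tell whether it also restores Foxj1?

The standard comparison of combination against inhibitor misleads when the supplement itself blocks differentiation, as 5 mM acetate or citrate can. Your acetate-only wells induce Foxj1 normally, and the dose reaches the relevant pool, so proceed.

Using mean log expression, calculate (combination − etomoxir)/(vehicle − etomoxir), and report its uncertainty across preparations. A result approaching one supports an acetyl-CoA shortage, whereas one around zero argues against cytosolic shortage alone explaining the defect. Responses differ from lab to lab, so keep checking the acetate-only wells in future runs.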